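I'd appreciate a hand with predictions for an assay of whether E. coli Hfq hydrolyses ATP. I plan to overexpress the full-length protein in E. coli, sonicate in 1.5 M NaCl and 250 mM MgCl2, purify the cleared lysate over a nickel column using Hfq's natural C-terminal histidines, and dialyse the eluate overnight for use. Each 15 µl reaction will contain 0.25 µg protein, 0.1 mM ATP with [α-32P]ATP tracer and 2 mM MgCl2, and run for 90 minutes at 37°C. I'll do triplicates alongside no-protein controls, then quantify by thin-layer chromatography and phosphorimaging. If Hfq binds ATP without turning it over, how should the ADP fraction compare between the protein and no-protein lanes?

A nickel column enriches anything with suitably exposed histidines, and an E. coli lysate contains several such proteins, along with chaperones that travel with overexpressed material. Hfq also associates with RNA and with partners that hydrolyse ATP. High salt weakens many of these associations, but one column followed by dialysis is unlikely to remove every host ATPase or phosphatase, and the assay counts ADP whichever enzyme made it.

Could a trace matter here? Each reaction contains 1.5 nmol ATP. As a rough estimate, a 60 kDa contaminant making up 0.1% of your protein amounts to 4 fmol. At one to ten turnovers per second for 90 minutes, it would convert about 1.5–15% of the ATP. That is readily detectable by phosphorimaging, from an impurity you could miss on a Coomassie gel.

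So the protein lanes will probably show more ADP than the no-protein lanes even if Hfq only binds ATP, although the size of the excess cannot be predicted. Pure, non-hydrolysing Hfq would give matching lanes, but your blank measures only ADP already in the tracer and spontaneous hydrolysis.

Before attributing any excess to Hfq, assay a mock purification from an hfq deletion strain. Because that misses enzymes carried along by Hfq itself, also purify further, using a heat step, which Hfq tolerates well, and size exclusion. If activity per microgram of Hfq falls or separates from the Hfq peak, it points to a contaminant.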